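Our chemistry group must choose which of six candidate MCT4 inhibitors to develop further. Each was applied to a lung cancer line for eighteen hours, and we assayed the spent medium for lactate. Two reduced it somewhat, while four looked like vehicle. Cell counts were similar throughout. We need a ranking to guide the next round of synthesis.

At steady state, lactate output equals production: J = P × ([H⁺]in[lactate]in − [H⁺]out[lactate]out). Lower permeability, P, can thus be offset by accumulating lactate, hiding good inhibitors. Meanwhile, compounds that slightly acidify cells slow production and look effective.

Rank on P instead. With drug present, load 30 mM lactate, wash it out, and calculate P = intrinsic buffering capacity × initial intracellular pH slope / ([H⁺]in[lactate]in). Then check sustained output against P while tracking intracellular pH, because reports conflict: pancreatic lines can compensate, but osteosarcoma output can stay down.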